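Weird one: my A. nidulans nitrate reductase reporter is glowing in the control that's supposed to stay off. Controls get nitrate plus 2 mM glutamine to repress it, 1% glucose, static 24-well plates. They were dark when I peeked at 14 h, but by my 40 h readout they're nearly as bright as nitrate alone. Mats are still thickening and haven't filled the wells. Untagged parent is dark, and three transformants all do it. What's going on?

Most likely the glutamine has run out. With 1% glucose, 2 mM is a small nitrogen supply, and once it's gone, repression lifts and the nitrate induces your reporter. That fits the dark start and agreement between transformants. Mats can exhaust it before filling the wells and keep thickening on nitrate.

- Run nitrate with 2, 10 and 20 mM freshly prepared, filter-sterilized glutamine, reading at 14, 20, 24 and 40 h. Depletion predicts later onset with more glutamine.
- Include nitrate plus 10 mM ammonium tartrate as a strongly repressed control, buffered near pH 6.5.
- If high doses still glow, check under the microscope. Signal confined to the top suggests local starvation, so use a lighter inoculum or shaken cultures.

For routine assays, I'd use 20 mM and read at 18 to 24 h. Confirm that glutamine or ammonium remains at readout by testing filtered, deproteinized medium with ninhydrin against uninoculated medium.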